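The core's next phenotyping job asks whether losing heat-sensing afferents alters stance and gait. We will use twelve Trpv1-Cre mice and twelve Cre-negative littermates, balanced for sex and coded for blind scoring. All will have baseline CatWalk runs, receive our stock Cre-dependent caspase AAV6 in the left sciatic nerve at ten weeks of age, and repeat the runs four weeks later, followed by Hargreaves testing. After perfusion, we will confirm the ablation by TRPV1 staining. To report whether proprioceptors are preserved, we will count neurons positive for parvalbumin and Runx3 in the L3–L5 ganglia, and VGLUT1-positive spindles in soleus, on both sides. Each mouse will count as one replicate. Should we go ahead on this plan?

My first concern is that Trpv1-Cre marks a much wider population during development than expresses TRPV1 in the adult. That would spoil a cross to an ablation line, but virus delivered at ten weeks needs Cre to be present then, so killing should largely follow adult expression. Proprioceptors should be spared, and if caspase does leak into them, our parvalbumin and Runx3 counts should expose any substantial loss. Soleus has only about a dozen spindles, so one missed ending shifts a count by around eight percent, but the ganglia supply hundreds of cells to check it against.

The injection itself could alter gait, since a needle and a few microlitres are a real insult to a nerve under a millimetre wide. However, the Cre-negative littermates get the same surgery and virus, and mild damage should mostly recover in four weeks. That interval also allows two or three weeks for expression, with cell death following within days. Growth and familiarity with the walkway affect both groups, and baseline runs cover any existing genotype difference.

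Incomplete ablation seems the likeliest limitation. The virus will reach only some sciatic afferents, and L3 in particular contains many neurons that travel in other nerves, so I should expect partial loss of TRPV1 staining. That could make unchanged gait look more conclusive than it is, but the uninjected side lets us measure the depletion, and Hargreaves testing will tell us whether plantar heat sensing actually fell. With twelve mice per group, we have about 80 percent power for a difference of 1.2 standard deviations, which is adequate for a clear phenotype, though subtle or sex-specific effects could escape us.

I am fairly confident that the existing controls cover the plausible ways of being misled. We will go ahead as planned, comparing change from baseline between genotypes with each mouse as one replicate.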